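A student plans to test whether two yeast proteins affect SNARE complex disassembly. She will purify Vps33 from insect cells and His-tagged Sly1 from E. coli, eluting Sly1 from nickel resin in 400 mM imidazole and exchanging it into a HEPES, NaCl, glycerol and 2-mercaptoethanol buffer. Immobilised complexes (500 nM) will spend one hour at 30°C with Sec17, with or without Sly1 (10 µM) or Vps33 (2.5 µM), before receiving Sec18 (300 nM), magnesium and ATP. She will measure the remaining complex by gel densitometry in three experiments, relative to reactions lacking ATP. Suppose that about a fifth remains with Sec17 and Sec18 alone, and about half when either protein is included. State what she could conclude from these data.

The obvious reading is that Sly1 and Vps33 each partly protect SNARE complexes from disassembly by Sec17 and Sec18. About 80% of the complex is lost without them and about 50% with either one. If loss is approximately first order, this corresponds to a rate that is roughly halved.

That reading would be undone if something carried in with the proteins inhibited Sec18. The most evident candidate is the 400 mM imidazole, but Sly1 is exchanged out of it. A typical exchange removes roughly 99% or more, and dilution into the reaction would leave around a millimolar or less, which is unlikely to affect the ATPase. HEPES, salt, glycerol and 2-mercaptoethanol are ordinary components of such assays and are well tolerated at the usual carried-over amounts. An unknown inhibitor would also have to survive purification at an effective concentration in two preparations, one from bacteria and one from insect cells. By contrast, both proteins belong to the SNARE-binding Sec1/Munc18 family and are present at twentyfold and fivefold excess over the complexes, enough to act on them directly. Contamination is therefore an unlikely explanation.

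The straightforward reading holds. Provided the three experiments agree, she can conclude that Sly1 at 10 µM and Vps33 at 2.5 µM each reduce Sec17/Sec18-dependent disassembly in vitro, leaving about two and a half times as much complex intact.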